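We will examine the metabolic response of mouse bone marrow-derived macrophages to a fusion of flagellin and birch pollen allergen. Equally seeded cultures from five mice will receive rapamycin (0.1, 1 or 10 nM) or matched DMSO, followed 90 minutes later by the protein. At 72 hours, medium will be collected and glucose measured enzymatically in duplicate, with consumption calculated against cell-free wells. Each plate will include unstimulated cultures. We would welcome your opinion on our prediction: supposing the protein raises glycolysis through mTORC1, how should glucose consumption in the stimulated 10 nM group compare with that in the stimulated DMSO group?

I start with whether the inhibitor will do its job for the whole experiment. Rapamycin bound to FKBP12 inhibits mTORC1 at around nanomolar concentrations, so 10 nM with a 90-minute lead should be adequate. It degrades in medium and spares some mTORC1 outputs, but the intracellular complex is long-lived. Escape would have to be early and nearly complete to erase a difference accumulated over 72 hours, which seems unlikely.

Next I wonder whether both groups could run out of glucose and so look identical. Usual media contain about 11 or 25 mM. As a rough estimate, half a million activated macrophages per millilitre might use 1 to 3 mM a day. A dense DMSO culture could approach exhaustion and narrow the gap, but the inhibited culture would have to exhaust its supply too for the gap to vanish. Nothing here suggests that, and the residual glucose readings will show it directly.

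I also consider that equal seeding need not mean equal cell numbers three days later. Rapamycin can reduce residual proliferation and basal metabolism. Differentiated macrophages generally tolerate this dose, however, and innate stimulation tends to restrain their division anyway. I would expect a modest contribution in the predicted direction, which matters for assigning the whole decrease to glycolysis per cell but does not reverse the comparison.

If the protein raises glycolysis through mTORC1, I expect the stimulated 10 nM group to consume less glucose than the stimulated DMSO group, leaving more in the medium. Consumption should move towards the unstimulated level without necessarily reaching it, with a smaller effect likely at 1 nM and little at 0.1 nM.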